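On a quick read, I'd have taken a peptide's poor fragment spectrum to mean that it needed harder collisions. But peptides carrying more charge than their basic side chains can hold often want much softer ones, probably because the surplus proton helps them split. The spectrometer's default overshoots.

I'd also have misread a contest between gene-finding programs. Train them all on genes with the usual long margins of DNA, and SNAP can lose exon accuracy while GlimmerHMM holds steady. No one knows why. In each case, a convention that looks neutral burdens only some entrants.

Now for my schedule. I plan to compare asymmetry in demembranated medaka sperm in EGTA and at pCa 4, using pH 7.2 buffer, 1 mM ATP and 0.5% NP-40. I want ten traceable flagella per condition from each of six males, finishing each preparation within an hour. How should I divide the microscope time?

Any timetable assumes a yield, and both my yields depend on one conventional mixture. If the conditions have different optima, the worse-served one will underperform. ATP could be my collision energy or DNA margin, with the calcium sample bearing the cost. I might spend six males searching motionless fields, then wrongly blame calcium alone.

My reason for suspecting ATP is zebrafish, where increasing it accelerates beating but reactivates fewer cells, and 150–200 µM can leave none at pCa 4. That effect is unexplained, and plenty of species tolerate millimolar levels, so for medaka it's only a suspicion.

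I'll book a pilot first: 50, 100, 150 and 200 µM ATP, plus my 1 mM, in both solutions, with 50 µM ADP, which reduces frequency scatter in zebrafish. Peptides and programs can be tuned individually, but isolating calcium's effect requires one ATP level. I'll take the one giving the most steady beaters at pCa 4, and divide each hour according to the fractions beating at that level.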